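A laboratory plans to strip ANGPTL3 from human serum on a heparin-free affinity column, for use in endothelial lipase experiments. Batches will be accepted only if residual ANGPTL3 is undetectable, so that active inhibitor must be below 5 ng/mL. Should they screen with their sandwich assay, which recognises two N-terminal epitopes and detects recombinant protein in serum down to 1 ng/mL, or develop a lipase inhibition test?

Cleaved but active protein might seem liable to escape detection, but both epitopes lie in the domain that retains activity.

A subtler issue is that a broad signal is standing in for one active component, and such signals run high when other material contributes. Thus protein that survives protease treatment of infected cells can overstate bacterial injection, because engulfed bacteria shelter it too. Here the sandwich counts apparently inactive monomer, serum's main form, along with inhibitory trimer. Quantifying trimer would require the same monoclonal for capture and detection.

However, this laboratory needs only a ceiling. Leftover monomer may add signal, but it cannot make a batch rich in trimer look empty. If all forms together are undetectable, the active portion meets the limit. Use the existing sandwich with its normal standards and blanks, and accept the batches that read below detection.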